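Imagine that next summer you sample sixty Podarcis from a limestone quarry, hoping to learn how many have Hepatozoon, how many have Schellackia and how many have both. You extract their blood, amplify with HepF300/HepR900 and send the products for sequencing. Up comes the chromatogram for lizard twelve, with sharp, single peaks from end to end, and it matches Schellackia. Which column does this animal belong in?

You cannot choose yet. You might expect two parasites to give overlapping peaks, but a lizard with both can produce exactly this beautiful trace. We have only a few Podarcis examples, so nobody can tell you how often. Write "eimeriorinid present, Hepatozoon undetermined" for every such read. Then take the same extract to melt-curve qPCR with JM4_F/JM5_R, alongside a blank and a Hepatozoon standard, and look for the standard's peak near 81°C. Provided the controls behave, lizard twelve goes under "both" if it has that peak, and under "Schellackia, Hepatozoon not detected" if it does not.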